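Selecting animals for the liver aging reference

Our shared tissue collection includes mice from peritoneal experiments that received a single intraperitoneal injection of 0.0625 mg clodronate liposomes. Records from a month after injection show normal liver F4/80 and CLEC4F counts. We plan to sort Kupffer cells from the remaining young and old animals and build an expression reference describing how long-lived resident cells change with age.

1. Build the reference from untreated mice. Even this small dose reaches the circulation and destroys most Kupffer cells within 24 hours. Their monocyte-derived successors express F4/80 and acquire CLEC4F, so an old mouse with normal counts may supply month-old cells.
2. Keep treated animals as a separate group, because pooling could confuse cell origin with aging.
3. To characterize that group, compare treated mice with age-matched controls at 24 hours and at harvest, using a fresh cohort for the early sample. Evidence across strains and suppliers is limited, and early sampling reveals your preparation's actual effect.
4. Count all F4/80-high, CD11b-intermediate Kupffer cells before measuring the proportion expressing TIM4. Requiring TIM4 would discard recent arrivals. An unchanged total with a lowered proportion signals replacement.
5. Require fate mapping or shielded bone marrow chimeras before calling cells from long-recovered animals original residents. Recruits can gain TIM4, so sorting positive cells does not guarantee origin.
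6. Flag banked omentum from these animals as well, because its macrophages also appear partly depleted.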